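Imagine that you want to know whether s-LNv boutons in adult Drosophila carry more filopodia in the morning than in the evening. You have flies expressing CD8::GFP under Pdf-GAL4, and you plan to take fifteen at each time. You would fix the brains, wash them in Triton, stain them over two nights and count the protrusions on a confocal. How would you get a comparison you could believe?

Look first at what reaches the microscope. A stained brain can have a beautiful arbor and yet show substantially fewer filopodia than a fresh one. Equal morning and evening counts would therefore tell you little about the protrusions you never saw.

So, at each time, dissect without fixing, mount in saline and image the GFP immediately, with the same delay for every brain. Keep your membrane reporter, because a cytoplasmic one can pass over filopodia even in live tissue.

Before you believe the numbers, track some terminals while alive, after fixation only, and after detergent and staining. Count blind, and include brains that simply sit in saline for as long. You will see where counts fall, and whether they drift upwards without any processing.

You may be tempted to measure daily arbor spread too. In fixed brains of this genotype, that rhythm is reduced or undetectable. Use separate, fixed Pdf-RFP flies lacking CD8::GFP for spread, and answer your filopodia question in fresh, membrane-labelled brains.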